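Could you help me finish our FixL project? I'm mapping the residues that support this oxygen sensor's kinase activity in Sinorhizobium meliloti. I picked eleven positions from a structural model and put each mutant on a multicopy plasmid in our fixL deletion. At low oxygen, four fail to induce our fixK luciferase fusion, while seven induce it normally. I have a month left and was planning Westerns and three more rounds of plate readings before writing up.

Spend most of that month measuring autophosphorylation, starting with the seven normal inducers. Some could be severely impaired yet still switch fixK fully on, and multicopy expression may make that easier. Your planned experiments cannot tell those apart from healthy enzymes.

1. Blot the four noninducers to confirm that FixL is present.

2. Purify soluble versions of the variants, wild type and a phosphoacceptor histidine-to-alanine control.

3. Under low oxygen, find the period when wild-type labeling with [γ-32P]ATP is linear. Sample equal amounts of every protein within it, in three or more runs.

4. Quantify SDS gels by autoradiography and Coomassie. Fit background-subtracted label per protein against time, and express each slope as a fraction of wild type.

5. Call a residue important when its whole confidence interval falls below your cutoff, even if induction was normal. Half is arbitrary but workable if wild-type preparations stay above it. Check slow variants for aggregation on a sizing column.

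6. Publish both measurements, reserving "unimportant under these conditions" for mutants normal in both. Noninducers that label normally need phosphotransfer, phosphatase and localization tests.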